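A diffraction line is used to tell how thickly motor proteins coat a microtubule. I read that it reports only those in orderly register, so a mutant that binds abundantly but flops about seems scarce.

In heparin analysis, cleavage by an enzyme identifies end sugars lacking a certain sulfate. Many qualifying fragments go uncut, some probably because the adjacent sugar doesn't suit the enzyme, and get labelled as sulfated.

The chemistry is unrelated, but each method recognises only those positives with a second qualification.

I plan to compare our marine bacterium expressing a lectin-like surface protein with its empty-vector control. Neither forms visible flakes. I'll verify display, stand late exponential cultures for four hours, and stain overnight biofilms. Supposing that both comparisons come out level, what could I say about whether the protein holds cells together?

My second qualifications would be making clumps that sink and sticking to plastic. Cells that cohere only in close contact would be my floppy motors, real but uncounted. I could say that settling and biofilm formation were unchanged, but "no cohesion" might be false.

The protein could still make a packed mass slower to come apart, so I'll test that before deciding. I'll pellet 5 mL at OD600 0.5 for five minutes at 3,200 × g, keep the supernatant, and avoid any resuspension. Then I'll roll at 33 rpm, record OD from the top for two hours, and look for a smaller curve area than the control's over three independent experiments.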